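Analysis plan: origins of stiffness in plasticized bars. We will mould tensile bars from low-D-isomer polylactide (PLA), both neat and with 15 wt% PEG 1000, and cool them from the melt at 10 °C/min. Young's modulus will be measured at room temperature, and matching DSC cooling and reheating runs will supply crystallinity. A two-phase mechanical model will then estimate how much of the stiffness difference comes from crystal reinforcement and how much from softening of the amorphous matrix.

The crystal form of each cooled material will be identified before any enthalpy is chosen. We will stop a DSC run after cooling and record a room-temperature X-ray pattern. Its (110)/(200) and (203) positions will be compared with neat PLA crystallized at about 85 °C for α′ and 140 °C for α.

Thermograms alone would mislead us. In neat PLA, crystallization below 100 °C and an exotherm preceding melting correctly signal α′. The blend shows both features but crystallizes as α on cooling. Treating the two materials alike would overestimate the blend's crystallinity by nearly a third, so the model would assume too much reinforcement and compensate with too soft a matrix.

We will integrate from the melt to T (°C) using the extrapolated melt baseline and normalize to PLA mass. The divisor, in J/g, will be 45.7 + 0.74T − 0.0011T² for α or 20.9 + 0.74T − 0.0011T² for α′. An unclear pattern will prompt fits with both values as limits.

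Crystals gained on reheating are a separate matter and are absent from the tested bars. Only cooling crystallinity will enter the model.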